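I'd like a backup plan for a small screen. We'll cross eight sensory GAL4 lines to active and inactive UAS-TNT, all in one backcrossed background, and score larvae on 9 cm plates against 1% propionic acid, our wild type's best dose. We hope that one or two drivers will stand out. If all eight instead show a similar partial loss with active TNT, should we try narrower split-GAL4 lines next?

Consider what those eight comparisons would have in common: the same effector parent on the affected side. When different targets give one result, a shared ingredient may be producing it, and changing the targeting again leaves that ingredient in place.

Yours is the active TNT stock. A deficit inherited from it would make every driver look like a hit, suggest a widely distributed circuit, and follow you into the split lines. That stock can apparently lower attraction to 1% propionic acid without any driver, backcrossing and maximal wild-type attraction notwithstanding. Stray expression or the insertion might explain it, though neither is proven. Comparing with inactive TNT cannot separate this from silencing.

So your next crosses, preferably before the screen, should be each TNT line to plain background. Run them and the driver with inactive TNT controls at several doses, with 5% as a candidate, and take the lowest at which all are well and equally attracted. Screen at that dose, with about 20 plates per genotype. A hit has to fall below both its own inactive control and driverless active TNT. Include an unrelated driver too, which should leave attraction intact.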